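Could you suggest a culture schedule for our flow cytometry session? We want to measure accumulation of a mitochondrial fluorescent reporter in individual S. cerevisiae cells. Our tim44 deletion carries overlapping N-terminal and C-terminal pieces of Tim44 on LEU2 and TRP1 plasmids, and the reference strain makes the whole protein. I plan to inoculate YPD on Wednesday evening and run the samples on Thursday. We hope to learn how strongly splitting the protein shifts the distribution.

An overnight in YPD is the usual choice, on the argument that the cells need both plasmids to live. However, they need only working Tim44, which an intact copy also supplies. Full-length protein can reappear in this kind of strain after one nonselective night, so your distribution could include cells that no longer depend on the fragments.

Streak the split strain on glucose medium lacking leucine and tryptophan, and keep both omissions through Wednesday's starter and Thursday's dilution. Grow at 30°C and sample in log phase. Give the reference strain matching markers so that it can share the medium. Mitochondria from split cells grown this way show no full-length protein by immunoblot. Selection probably explains that, but richness and growth phase may contribute, so copy the conditions together.

Grow enough of each culture to prepare mitochondria as well. Blot them beside the full-length reference with antibodies that detect both pieces and the whole protein. Analyse the cytometry files from split cultures showing only fragments, and repeat any run whose culture shows the intact band.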